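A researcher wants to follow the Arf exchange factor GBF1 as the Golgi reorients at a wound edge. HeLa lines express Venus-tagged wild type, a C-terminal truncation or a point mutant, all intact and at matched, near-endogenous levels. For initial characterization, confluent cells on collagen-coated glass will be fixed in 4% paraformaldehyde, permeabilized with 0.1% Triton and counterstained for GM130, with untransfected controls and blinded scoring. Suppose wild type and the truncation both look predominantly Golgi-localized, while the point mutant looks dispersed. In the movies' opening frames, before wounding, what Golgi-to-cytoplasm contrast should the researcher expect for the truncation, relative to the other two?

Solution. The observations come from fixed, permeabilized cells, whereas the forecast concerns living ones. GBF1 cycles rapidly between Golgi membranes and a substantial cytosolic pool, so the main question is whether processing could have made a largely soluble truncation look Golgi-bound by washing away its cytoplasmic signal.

Nothing stated excludes it. Crosslinking may be incomplete, and if Triton removes much of the free protein, even a small bound pool could score as predominantly Golgi. The mutant's dispersed appearance doesn't reveal how much truncated protein was bound.

That leaves the outcome open, and only experimental evidence, so far limited, shows what can happen. A construct resembling wild type when fixed can look as diffuse alive as the dispersed mutant. Results are mixed across labs, and processing can also remove real localization.

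The researcher should treat the truncation's live contrast as unresolved, with a real risk that it is no better than the point mutant's. Measure Golgi fluorescence as a fraction of the whole-cell signal in living cells of each line first, using a separate Golgi marker.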